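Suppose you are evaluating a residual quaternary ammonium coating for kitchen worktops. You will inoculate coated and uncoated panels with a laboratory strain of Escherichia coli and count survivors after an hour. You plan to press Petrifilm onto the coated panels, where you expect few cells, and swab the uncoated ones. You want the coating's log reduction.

**What could distort this comparison?**

Sampling could masquerade as survival. On copper inoculated with certain bacteria, pressed films often count hundreds of times more than swabs. Your coating may behave similarly, so check it.

**Would agreement on stainless steel justify mixing or converting counts?**

No. The methods nearly agree on heavily loaded steel yet diverge on copper, too erratically for any conversion factor.

**What should you do?**

Sample separate coated and uncoated panels by each method at matched times. Calculate log10(uncoated count/coated count) within each method, and report the two reductions separately.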